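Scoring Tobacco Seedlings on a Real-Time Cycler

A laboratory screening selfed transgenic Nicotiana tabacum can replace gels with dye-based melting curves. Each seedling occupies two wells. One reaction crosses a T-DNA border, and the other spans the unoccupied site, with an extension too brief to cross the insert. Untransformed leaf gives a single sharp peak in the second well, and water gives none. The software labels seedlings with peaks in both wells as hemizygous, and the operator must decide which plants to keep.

A melting peak does not establish which locus was copied. Tobacco has two subgenomes, whose corresponding products may melt almost identically. Wherever an intact target exists, it can dominate the reaction. Homozygotes lack that competitor, so a homeolog may supply the peak while both controls behave perfectly. How often this happens is not established, and each assay needs its own check.

1. Align the related loci, and ensure that the amplicon includes bases that tell them apart.
2. Recover and sequence the site-spanning product from seedlings positive in both wells. Target sequence supports the software's label, whereas homeolog sequence indicates a probable homozygote.
3. If the homeolog appears, move the primers' 3' ends onto more distinguishing bases. Verify that the peak vanishes in suspected homozygotes and persists in hemizygous siblings.
4. If a dozen or more carriers all yield target sequence, suspect a defective insertion, since disomic inheritance gives that outcome less than 1% of the time. Test both borders and prefer another line.

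Sequencing can stop once a confirmed homozygote gives no site-spanning product under the same conditions.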